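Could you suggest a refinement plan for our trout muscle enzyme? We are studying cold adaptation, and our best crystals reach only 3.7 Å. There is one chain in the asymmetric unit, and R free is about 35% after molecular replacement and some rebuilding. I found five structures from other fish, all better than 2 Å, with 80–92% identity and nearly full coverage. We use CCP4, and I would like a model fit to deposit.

Use REFMAC5 with ProSMART, and fix two settings for every run.

First, set MAKE HYDROGEN NO. Riding hydrogens look like free steric information because they add no parameters, but at resolutions worse than 3 Å they usually cost about half a percentage point of R free. Nobody has established why. Second, keep automatic X-ray weighting. A small fixed weight feels cautious but usually gives a worse R free, and resolution is no guide to the best value.

1. All five fish structures meet the minimum of 75% identity and coverage, although those above 85% identity are preferable. Rank them by global plus local r.m.s.d. to your model, lowest first.
2. Generate ProSMART restraints and run 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Leave jelly-body restraints off.
3. Give the output 20 more cycles with the external restraints removed and jelly-body restraints at sigma 0.01. Having been drawn towards the homologues, the model can now settle into your data.
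4. Repeat with the closest one, two and three homologues, the most different one, two and three, and all five. Also try backbone hydrogen-bond restraints alone and jelly-body restraints alone.
5. Keep the run with the lowest Q = R free + c × (best MolProbity percentile − this run's percentile). Here c is the range of R free divided by the range of percentiles, or zero if the percentiles are identical.

Expect R free to drop by roughly 2–3 points, although picking among many runs flatters it slightly. Confirm that the Ramachandran statistics improve, and rebuild where difference maps require it. If progress stalls, redo molecular replacement with another conformation.

The hydrogen advice concerns R free and may not hold in later REFMAC5 versions. If clashes trouble you, compare otherwise identical runs with and without hydrogens.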